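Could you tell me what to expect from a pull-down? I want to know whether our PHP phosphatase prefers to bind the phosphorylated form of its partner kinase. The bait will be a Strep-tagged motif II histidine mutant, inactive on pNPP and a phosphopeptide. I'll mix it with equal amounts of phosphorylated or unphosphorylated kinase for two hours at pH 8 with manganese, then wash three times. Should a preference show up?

Your two tubes differ only for as long as something supposedly switched off does nothing. If it keeps working, you compare a condition with itself. People doing deuterium magnetic resonance imaging meet this with room lights: radio noise can persist with the switch off, probably because the power supplies stay live, so the lighting seems irrelevant until someone opens the breaker.

Your substitution may be only the wall switch. With so much bait and time, both tubes could end up holding dephosphorylated kinase. You would see similar bands and miss a real preference.

A PHP mutant at that histidine can look dead on both your test substrates and still dephosphorylate its kinase about as fully as wild type by the end of an incubation. This is known from one enzyme, where protein contacts may compensate or a slow reaction may simply finish. So make the motif III arginine-to-alanine mutant too, and put both through your full incubation beside wild-type, EDTA and no-enzyme controls. Blot the whole mixtures, divide phosphotyrosine by total kinase, and use as bait a mutant whose ratio stays at the no-enzyme value.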